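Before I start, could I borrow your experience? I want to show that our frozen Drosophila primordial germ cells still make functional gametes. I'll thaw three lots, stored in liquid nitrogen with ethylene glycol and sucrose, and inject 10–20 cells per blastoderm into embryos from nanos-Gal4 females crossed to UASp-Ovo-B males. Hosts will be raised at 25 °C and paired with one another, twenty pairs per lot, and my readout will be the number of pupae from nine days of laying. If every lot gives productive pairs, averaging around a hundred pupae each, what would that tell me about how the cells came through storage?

Your pupal count reports on donor cells only if the hosts cannot make gametes themselves, so I would work backwards to that step. The ovo gene encodes isoforms with opposing activities. Ovo-A is the repressor, and driving it in the germline with maternal nanos-Gal4 eliminates germ cells. Ovo-B is the activator that normally supports germline development. Your cross drives Ovo-B, so there is no good reason to expect agametic hosts.

That makes host fertility much more than an occasional escape. I would expect most hosts to keep their own germline, and a fertile pair can easily produce a hundred pupae in nine days. All three lots could look consistently successful even if every thawed cell were dead. Agreement between lots would not expose this, nor would a fresh-cell positive control, and counting pupae cannot reveal their parentage.

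The result would therefore tell you essentially nothing about survival in storage, and the offspring would most likely be largely or entirely host-derived. Before thawing anything, check whether the stock really is Ovo-B and switch to UASp-Ovo-A. Confirm that uninjected hosts of each sex, raised at 25 °C, are sterile when crossed to fertile partners. Then score a heritable donor marker in the offspring of transplanted hosts, and report the fraction of hosts or pairs giving donor-derived progeny for each lot. Those marked offspring would show that the frozen cells still make functional gametes.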